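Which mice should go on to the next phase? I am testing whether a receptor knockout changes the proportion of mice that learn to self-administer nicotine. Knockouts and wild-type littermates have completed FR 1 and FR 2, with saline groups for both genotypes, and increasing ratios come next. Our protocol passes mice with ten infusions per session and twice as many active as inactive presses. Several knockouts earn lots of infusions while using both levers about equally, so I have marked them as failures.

Keep those mice running. Cheap infusions may let indiscriminate pressing supply enough nicotine, so removing them could make slower discrimination look like failure to acquire.

Replace ten infusions with each genotype's upper 95% saline confidence limit for the same sessions, mean + t × SD/√n, using n controls and n − 1 degrees of freedom. Advance every patent mouse above it. Count those first reaching 2:1 during escalation, over a window chosen now, as late acquirers, without retesting intake. Report proportions with and without them, since the supporting evidence is thin and comes from rats.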